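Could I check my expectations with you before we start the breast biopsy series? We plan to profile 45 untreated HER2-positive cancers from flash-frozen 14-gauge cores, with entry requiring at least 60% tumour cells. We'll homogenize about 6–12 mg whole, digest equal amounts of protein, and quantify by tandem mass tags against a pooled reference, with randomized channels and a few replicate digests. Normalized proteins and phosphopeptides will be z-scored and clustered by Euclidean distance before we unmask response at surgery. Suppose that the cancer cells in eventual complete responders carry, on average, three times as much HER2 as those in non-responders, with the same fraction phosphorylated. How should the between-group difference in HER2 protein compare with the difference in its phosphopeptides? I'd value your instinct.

Let's start with what the reporter ions measure, which is the amount of a peptide per unit of total digested protein. A phosphopeptide's amount is the amount of HER2 multiplied by the fraction phosphorylated at that site. If we triple the first and hold the second, we triple the phosphopeptide too.

What else is in our tube? Stroma, immune cells and blood contribute protein but very little HER2. They dilute HER2 and its phosphopeptides by the same factor, so uneven purity could shift both differences without separating them. With at least 60% tumour cells, we are also unlikely to have a group imbalance large enough to erase a threefold effect.

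We could also co-isolate unrelated peptides, which pulls ratios towards one. As a rough illustration, background making up a fifth of the non-responder signal turns threefold into 2.6-fold. Weak phosphopeptides may suffer more than abundant HER2 peptides, so we shouldn't read a modest gap as biology.

Now suppose HER2 were identical between groups. We would see both ratios near one. If only phosphorylation changed, we would see the phosphopeptides move while the protein stayed flat.

Under your assumption, we should expect both to be higher in complete responders by about the same amount, threefold or 1.6 log2 units, probably somewhat less as measured. Correcting phosphopeptides for HER2 protein should leave a difference near zero, so their rise would not show greater activation per receptor. We should make that comparison on the log2 ratios, because z-scoring rescales each feature by its own spread.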